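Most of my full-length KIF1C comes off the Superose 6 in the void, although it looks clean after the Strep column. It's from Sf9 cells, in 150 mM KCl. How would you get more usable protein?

My best bet is that it's self-associating in 150 mM KCl, possibly around RNA, which the KIF1C tail binds. Even an elongated dimer should run well inside a Superose 6.

I'd keep it in 500 mM KCl from lysis through gel filtration, with 50 mM HEPES pH 7.5, 10% glycerol, 2 mM MgCl2, 0.1 mM ATP and 1 mM TCEP. Lyse gently with protease inhibitors and a salt-tolerant nuclease, since Benzonase works poorly at that salt. Add a Strep wash with 5 mM MgATP to release chaperones. Load the same day, after a hard spin and with minimal concentrating.

First, check A260/A280 on your existing void fraction. Around 0.6 suggests protein alone, while 1 or more suggests nucleic acid, although ATP and scattering can mislead. Then rerun some in high salt, with and without prior RNase treatment. Rescue by salt alone indicates reversible association, and needing RNase implicates RNA.

If neither helps, it may have misfolded during expression, so harvest earlier, around 48 to 60 hours, and try 50 mM each of arginine and glutamate. After that, try a cleavable MBP fusion, or a tailless dimer if you only need motility.

Test any included peak for motility, since a small yield goes a long way. Freeze it in high salt and dilute just before use.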